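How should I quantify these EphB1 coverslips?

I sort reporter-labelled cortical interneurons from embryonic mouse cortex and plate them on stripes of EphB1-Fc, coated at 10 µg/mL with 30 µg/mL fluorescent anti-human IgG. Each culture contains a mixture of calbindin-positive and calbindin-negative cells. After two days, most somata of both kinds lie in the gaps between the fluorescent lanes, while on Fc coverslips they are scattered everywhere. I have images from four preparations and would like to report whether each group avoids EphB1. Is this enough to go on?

Yes. Keep your coating concentration and analyse the images you have.

The usual dose becomes a problem when one population avoids the stripes and another looks indifferent. Stopping a cell can take more protein than turning it away, so you would test about five times as much before calling the second population unresponsive. In your cultures, both groups already lie in the gaps. There is no negative result to explain, and avoidance is all you want to report.

1. Check your records to confirm that the Fc controls matched the EphB1-Fc in molarity and also received 30 µg/mL antibody.
2. Confirm that both sets were handled alike. The usual routine is to coat for 30 minutes at 37°C, overlay laminin and poly-L-lysine, plate about 750 cells/mm², and fix after two days.
3. Outline the lanes using the antibody fluorescence, and measure the area on and off them in each field.
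4. Count somata in both zones, keeping calbindin-positive and calbindin-negative cells separate. Use a fixed rule for borderline cells, such as the position of the centre of the soma.
5. Divide each count by the area of its zone to obtain the densities D_on and D_off. Then calculate preference as D_on/(D_on + D_off). A value of 0.5 means no preference, and lower values mean avoidance.
6. Average within each preparation, and compare EphB1-Fc with Fc for each group, using the four preparations as your replicates.

If the controls sit near 0.5 and both groups fall reliably below them, report that both avoid EphB1-Fc stripes coated at 10 µg/mL. That conclusion needs no additional dose.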